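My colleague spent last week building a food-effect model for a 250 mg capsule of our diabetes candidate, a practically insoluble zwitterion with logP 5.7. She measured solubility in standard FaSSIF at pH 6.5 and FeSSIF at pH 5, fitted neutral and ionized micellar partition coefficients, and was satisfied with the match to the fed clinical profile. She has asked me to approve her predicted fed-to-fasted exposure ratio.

A partition coefficient describes only the kind of micelle in which it was measured, and hers lacked fatty acids. Oleic acid can lower fasted solubility about twofold for this kind of molecule, so her ratio may be too small. The fed match cannot exclude this, since permeability-limited absorption barely responds to the coefficients.

Before approval, she should rerun both media beside versions containing oleic acid and cholesterol, at 0.53 and 0.027 mg/mL for FaSSIF and 6.5 and 0.72 mg/mL for FeSSIF. Fasted measurements belong at pH 6.5. Fed measurements need pH 5, 6.5 and 7, because lipids may depress solubility at the acidic end and raise it near neutrality.

She should then fit one coefficient set per pair, using fasted pH 6.5 and fed pH 5, without pooling. After checking the fasted residuals, she should simulate both states with each set. The supplemented set is the provisional choice, although experience beyond one compound is lacking. Fasted clinical exposure should decide, and until it is available she should report both ratios.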